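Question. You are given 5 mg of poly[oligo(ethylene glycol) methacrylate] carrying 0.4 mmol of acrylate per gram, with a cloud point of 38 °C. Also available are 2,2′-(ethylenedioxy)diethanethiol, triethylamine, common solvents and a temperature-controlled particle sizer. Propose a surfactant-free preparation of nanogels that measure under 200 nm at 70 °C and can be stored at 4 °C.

Model answer. One specification can be met partway through the process, whereas the other requires its completion. Judging by the easier one counts unfinished cases as finished. Parasitologists meet this when a drug stops liver flukes moving: scoring them as dead exaggerates killing, because paralysed flukes can live for days.

Here heat alone supplies small particles, but only crosslinks preserve them at 4 °C. Size would therefore endorse simply heating the ingredients in water, although that can yield aggregates that dissolve in storage. The reagents should be precipitated together with the polymer, which probably traps them beside the acrylates.

Dissolve the polymer in 10 mL of THF. It carries 2 µmol of acrylate, so add 1 µmol of dithiol, then catalytic triethylamine. Without delay, add this dropwise to 30 mL of vigorously stirred deionized water at 70 °C, in a vented vessel in a fume hood. Hold for two hours. Record size and scattering intensity hot, cold and hot again, and require reversible swelling, with cold scattering well above background.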